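Ten donor bacteria surround each recipient, all offering a gene-editing plasmid. That sounds efficient, but without the natural gene that blocks further mating, recipients can be mated to death, leaving you fewer edited cells than a smaller crowd would.

Now take subtractive hybridization, where two annealing steps pick out sequences enriched in one sample. Stretch the first, and so few single strands remain that the second stalls. The mechanisms differ, but both reward effort only up to a point.

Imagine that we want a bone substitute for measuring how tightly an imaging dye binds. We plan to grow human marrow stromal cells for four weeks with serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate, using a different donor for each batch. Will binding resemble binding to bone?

Again we are pushing an input hard enough to risk the product. Phosphate is our crowd of bacteria, our overlong annealing. In excess it can yield precipitate, whose dye binding we would mistakenly attribute to bone. And its release changes with donor, culture age and feeding, moving osteoblast markers too.

So give phosphate directly, as 3 mM sodium phosphate at pH 7.4, and omit β-glycerophosphate. Results across labs are mixed, so test both media yourself. Dissolve spare layers in acid and measure calcium and phosphate colorimetrically. Before adding dye, look for a molar ratio near 1.63. A much lower one flags probable precipitation that infrared can overlook.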